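# Following phage lysis sectors in swim agar

When a chemotactic bacterial front meets virulent phage in rich soft agar, the straight-edged, widening lysis sector is typically transient. Its flanks curve inward and rejoin, and a narrow infection travels on with the front. Closure can take about 30 hours, so a center-inoculated 9-cm plate can run out of room and wrongly suggest lasting divergence.

A likely explanation is that killing leaves attractant unconsumed, steering the flanks inward. Ordinary spreading into unused medium could also close the gap. Either way, a pattern still changing at an assay's boundary has not shown its fate.

## Where it applies

This happens in LB with *E. coli* and T4 or T7 at 0.2–0.3% agar, and with *P. aeruginosa* and phiKZ. Transport fails in agar stiff enough to disrupt migration. Closure is plausible for similar pairs but shouldn't be assumed for minimal media or temperate phage.

## A workable plate recipe

1. Pour 200 ml of LB with 0.25% agar per 24-cm plate. At 0.3% agar, 12-cm plates holding 50 ml can suffice.
2. Inoculate 1 μl of host near a corner and 1 μl of phage about 2 cm ahead. Include a phage-free control.
3. Across plates, vary the dose from a few to at least 10,000 plaque-forming units, because low doses can miss transport.
4. After 1 hour, overlay mineral oil.
5. Scan at 300 dpi every 10 minutes for about 48 hours.

If the gap narrows to a persistent trail with phage at its tip, treat the sector as transient. If the trail ends, vary the dose and test front cells for resistance before calling it escape. If the gap keeps widening, report divergence over that distance only.

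## Modeling

In a reaction-diffusion-advection model of this system:

- Divide infection into sequential stages. Exponential latent periods allow unrealistically early lysis and give continued divergence.
- Keep infected cells chemotactic, or transport fails.
- Separate nutrient from attractant. Merging them wrongly gives straight boundaries.
- Make lysis depend on nutrient R, or clearing spreads too quickly behind the front. Lysis rate ηR/(R+K) and burst size 1+βR/(R+K) work, where K is the half-saturation constant and η and β set the maxima.

Suppress phage reactions below one virion per grid site, and fit chemotactic strength and bacterial diffusion to front speed. At the cost of extra variables, this reproduces widening, rejoining and stable travel, though dose thresholds need measuring.

## Choosing a plate

Keep standard plates for motility, susceptibility, early sector shape and plaque assays on nonmigrating lawns. If your conclusion concerns long-term clearing or coexistence at a migrating front, spend the two days and extra medium on a large plate first.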